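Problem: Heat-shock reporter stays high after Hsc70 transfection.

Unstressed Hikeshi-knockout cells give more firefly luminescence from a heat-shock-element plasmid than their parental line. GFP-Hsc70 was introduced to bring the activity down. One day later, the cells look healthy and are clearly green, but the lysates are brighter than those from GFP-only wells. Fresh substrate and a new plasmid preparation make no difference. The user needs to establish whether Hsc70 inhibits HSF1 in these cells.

The usual first move is to transfect more plasmid, hoping that enough Hsc70 will seep into the nucleus. That is likely to make the lysates brighter still, because abundance does not compensate for the missing import carrier.

Likely cause: HSF1 is mainly nuclear, while the added chaperone collects in the cytoplasm. Firefly luciferase is also there, and it is a fragile enzyme that HSP70 proteins help keep folded. Since output scales roughly with production multiplied by active lifetime, this side effect may decide which way the signal moves.

Remedy:

1. Switch to Hsc70 fused to a classical nuclear localization signal. This is the essential change, since importin-α/β works without Hikeshi. Expect strong suppression that deepens with dose.
2. Re-express Hikeshi in other wells to rescue import by a separate route.
3. Keep the original fusion as a control, add one with a nuclear export signal, and match the doses. Check the GFP distribution of each.
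4. Test enzyme survival using constitutively expressed nuclear and cytoplasmic luciferases, each with and without chaperone. Retention equals luminescence after two hours of 25 μg/ml cycloheximide divided by untreated luminescence.
5. Normalize each dose to sister wells making the identical luciferase variant constitutively. Another enzyme may not share its chaperone requirements.
6. Quantify well-expressed HSF1 targets, such as HSPA1A, DNAJB1 and HSPH1, by qPCR. Verify that HSF1 knockdown lowers them.

Interpretation: A decrease in both light and transcripts supports repression. Brighter lysates with improved retention and flat transcripts suggest a longer-lived enzyme. If the transcripts increase as well, HSF1 may really be activated.

Scope: This behavior is documented only for GFP fusions and next-day firefly readings in a single knockout cell type. The stabilization explanation has not been tested directly, so rely on steps 4 and 6. The direction may differ with working import, heat shock or a different reporter.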